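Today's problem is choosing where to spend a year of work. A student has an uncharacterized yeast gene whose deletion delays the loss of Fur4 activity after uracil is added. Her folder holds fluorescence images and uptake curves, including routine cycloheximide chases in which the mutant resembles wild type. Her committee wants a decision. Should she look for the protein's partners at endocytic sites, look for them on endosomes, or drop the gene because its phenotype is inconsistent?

Her choice depends on what those normal chases could detect. Cycloheximide stops detectable Fur4 recycling even in vps37Δ, an ESCRT mutant that otherwise returns it readily. With return blocked, the decline in uptake mainly reports internalization, and a sorting mutant can look healthy. Dropping the gene would discard her best clue.

She should replot the drug curves as percentage of starting uptake on a logarithmic axis. A flatter mutant line would send her toward endocytic sites. Parallel lines, together with the uracil delay, send her toward endosomes and multivesicular body sorting. Loss of Ubp2 gives that second pattern.

Before committing the year, she should watch the return directly. She can repress galactose-driven Fur4 with glucose for 20 minutes, starve for an hour, and refeed with and without cycloheximide, expecting recovery only without it. Because uracil and the drug are different triggers, she should also confirm normal ubiquitination at the surface. If these checks agree, endosomal partners are the better investment, though a minor role in internalization remains possible.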